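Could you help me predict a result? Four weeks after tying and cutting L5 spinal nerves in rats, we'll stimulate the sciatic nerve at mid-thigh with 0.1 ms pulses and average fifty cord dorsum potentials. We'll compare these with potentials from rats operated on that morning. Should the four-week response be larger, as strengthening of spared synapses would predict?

Your groups differ in how long the cut has had to heal. Since divided axons can rebuild a connection, an older lesion may let more input through than a fresh one. Your four-week potential may well be larger, but restored L5 input could be mistaken for stronger spared synapses.

Rat L5 can grow past an intact ligature in a translucent bridge that is easy to miss. It reaches the paw in three to four weeks, and is within reach of sciatic stimulation by two.

Record once, free the stump, cut it and every new strand at the original site, and record again. Then check that sciatic pulses evoke nothing in the L5 dorsal root. Use the second recording for your group comparison, but show both, because re-cutting also stops most spontaneous L5 discharge and may change the cord's excitability.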